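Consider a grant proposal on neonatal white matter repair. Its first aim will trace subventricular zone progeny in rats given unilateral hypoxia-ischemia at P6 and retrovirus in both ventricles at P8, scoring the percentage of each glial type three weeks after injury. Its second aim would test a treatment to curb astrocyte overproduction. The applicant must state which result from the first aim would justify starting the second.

A milestone about overproduction must be written in cell numbers. Under this protocol, the injured hemisphere contains fewer labeled cells within 48 hours of injection and still contains fewer weeks later. Astrocytes make up a larger share of its labeled white matter cells, yet their number need not be larger.

The first aim should therefore open with a small pilot that measures R, the ratio of injured to contralateral labeled counts, at 48 hours and at the endpoint. Hypoxia-only shams show whether the contralateral side is a sound comparator. Where endpoint R is low, examining roughly 1/R times as much injured tissue is a reasonable first attempt to collect enough cells.

To convert shares to numbers, multiply the fold change in share by R from the same region and age. A share that rises 2.5-fold means half as many labeled astrocytes when R is 0.2, and twice as many when R is 0.8. The applicant should make the second aim conditional on a product clearly above one, supported by counts per matched section.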